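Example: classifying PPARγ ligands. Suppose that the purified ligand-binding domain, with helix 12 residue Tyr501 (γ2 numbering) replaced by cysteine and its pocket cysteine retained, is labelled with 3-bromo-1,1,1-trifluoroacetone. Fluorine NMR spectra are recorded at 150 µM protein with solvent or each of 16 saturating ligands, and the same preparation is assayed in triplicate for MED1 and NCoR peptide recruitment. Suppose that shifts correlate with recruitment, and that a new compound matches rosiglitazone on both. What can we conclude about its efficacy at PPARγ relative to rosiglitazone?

I am comparing two ligands on the same protein, so my first thought is that any damage from labelling should cancel. That only holds if both depend equally on what was altered.

Tyr501 in γ2 numbering is Tyr473 in γ1, the helix 12 residue that hydrogen-bonds to rosiglitazone's thiazolidinedione head and helps stabilise the active conformation. Replacing it removes a contact central to rosiglitazone's full agonism, whereas many partial agonists bind near the β-sheet and barely use it. I would therefore expect the reference to be selectively weakened, quite possibly enough to resemble a partial agonist. Saturating ligand restores occupancy, but cannot restore that contact.

The retained pocket cysteine, Cys313, is also likely to react with the bromoketone. That would add a second fluorine signal and obstruct ligands differently according to their binding poses. Intact mass and peptide mapping would show the extent.

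Does the correlation with recruitment reassure me? Both measurements use the same modified preparation, so they can agree perfectly while misrepresenting the native receptor.

I can conclude only that the compound resembles rosiglitazone on this labelled mutant. Its relative efficacy at wild-type PPARγ remains undetermined, and it could well be a weaker agonist. I would repeat MED1 and NCoR recruitment with unlabelled wild-type protein and compare maximal responses in a cellular reporter assay. For NMR, I would keep Tyr501, move the probe to an outward-facing position, prevent pocket labelling and confirm that the new construct recruits peptides like wild type.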